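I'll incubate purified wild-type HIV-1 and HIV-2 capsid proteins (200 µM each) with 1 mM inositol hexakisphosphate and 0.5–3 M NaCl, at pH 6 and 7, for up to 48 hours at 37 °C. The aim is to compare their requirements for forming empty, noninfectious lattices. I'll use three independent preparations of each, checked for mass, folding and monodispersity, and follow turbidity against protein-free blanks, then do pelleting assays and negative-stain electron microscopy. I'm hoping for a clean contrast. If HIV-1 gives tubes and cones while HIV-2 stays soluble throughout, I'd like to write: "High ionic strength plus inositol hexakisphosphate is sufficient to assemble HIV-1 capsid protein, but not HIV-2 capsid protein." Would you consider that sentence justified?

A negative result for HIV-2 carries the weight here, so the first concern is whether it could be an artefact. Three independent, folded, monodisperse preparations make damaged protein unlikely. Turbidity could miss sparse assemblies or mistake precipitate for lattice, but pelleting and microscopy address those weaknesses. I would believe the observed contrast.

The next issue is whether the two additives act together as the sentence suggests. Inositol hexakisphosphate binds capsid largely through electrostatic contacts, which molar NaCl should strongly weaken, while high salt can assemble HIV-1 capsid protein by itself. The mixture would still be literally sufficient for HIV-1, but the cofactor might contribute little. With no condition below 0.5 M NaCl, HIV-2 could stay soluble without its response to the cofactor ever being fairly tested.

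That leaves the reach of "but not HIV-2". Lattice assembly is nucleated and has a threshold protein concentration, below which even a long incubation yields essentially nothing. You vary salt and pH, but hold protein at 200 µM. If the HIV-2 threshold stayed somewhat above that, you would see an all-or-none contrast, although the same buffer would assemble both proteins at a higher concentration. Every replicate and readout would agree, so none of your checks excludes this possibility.

Stating the protein concentration would cover that, but I also need to ask whether the threshold depends on which salt supplies the ionic strength. You use only NaCl. Anions that are excluded from protein surfaces tend to favour burying those surfaces in contacts, while those that interact with them can favour free subunits. Two buffers of equal ionic strength could thus put 200 µM protein on opposite sides of the threshold.

That argument establishes only a possibility. It took experiments on HIV-2 capsid protein, so far limited, to find that chloride can leave it soluble where glutamate gives cones and tubes. Not every laboratory sees the same pattern, and the reason for it is unsettled, so your own preparations must decide.

I would give both proteins one more condition, with 1 M potassium glutamate replacing NaCl, at pH 7 with 1 mM inositol hexakisphosphate, and carry it through your existing readouts. Ordered HIV-2 particles would show that high ionic strength plus the cofactor can suffice after all.

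I would not accept the sentence as drafted, even with "at 200 µM" added. Your hoped-for result supports a contrast in NaCl, and the wording should say so explicitly.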